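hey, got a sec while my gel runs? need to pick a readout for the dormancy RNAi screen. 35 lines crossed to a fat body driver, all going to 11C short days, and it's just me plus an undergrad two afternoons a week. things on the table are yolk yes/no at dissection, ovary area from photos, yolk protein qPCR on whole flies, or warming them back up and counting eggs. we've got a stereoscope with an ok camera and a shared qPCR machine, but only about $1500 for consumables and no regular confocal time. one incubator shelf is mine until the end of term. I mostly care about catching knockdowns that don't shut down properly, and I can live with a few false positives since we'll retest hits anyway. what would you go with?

I'd go with yolk yes/no. It's cheap, and a knockdown that fails to shut down should be obvious. Note mature eggs too, and photograph the ovaries so you can measure area later for borderline lines. qPCR would eat your budget and tracks yolk deposition poorly, while egg counts after warming mostly measure recovery.

Collect virgins within four hours of eclosion, chill them straight away, and dissect at 21 days. Even normal females often carry yolk in the first two weeks, and arrest weakens again later, so going much earlier or later could hide your hits. Two vials of ten per line makes 700 flies plus controls, or about four weeks of your afternoons. Stagger the crosses into four batches, each with the driver crossed to the library's background strain. Score blind, calling stage 8 or later yolky.

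Run that control cross first, since you need it mostly dormant, ideally under 20% yolky. The low point may differ in your background, so sample it at two, three and four weeks if term allows. If it's leaky even then, try a tighter collection window or 10°C. GAL4 is much weaker in the cold, so rear the crosses at 25°C to get knockdown going beforehand, and don't read much into negatives.

Retest anything about 25 points above its batch control, or just your top six, adding a hairpin-only control and an independent hairpin. Count back from the end of term to leave six weeks for that. If an afternoon overruns, fix the remaining flies on schedule in 4% formaldehyde, with abdomens opened, then rinse and refrigerate in PBS to score later.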